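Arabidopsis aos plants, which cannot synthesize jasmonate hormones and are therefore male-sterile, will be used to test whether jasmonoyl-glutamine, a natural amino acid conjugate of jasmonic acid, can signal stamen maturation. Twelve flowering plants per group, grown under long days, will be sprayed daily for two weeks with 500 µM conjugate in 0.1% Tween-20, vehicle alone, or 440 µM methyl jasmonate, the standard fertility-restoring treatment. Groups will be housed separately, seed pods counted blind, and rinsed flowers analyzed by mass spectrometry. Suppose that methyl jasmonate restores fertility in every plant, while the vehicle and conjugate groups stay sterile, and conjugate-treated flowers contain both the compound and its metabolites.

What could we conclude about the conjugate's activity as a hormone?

Seed pod counts record the end of a long process. The sprayed compound must enter young, closed buds, reach responsive stamen cells at the right stage and persist there long enough to activate the receptor. Sterility could reflect failure at any of these steps.

Unresponsive plants or a badly timed schedule are excluded by complete rescue with methyl jasmonate, and daily spraying covers many successive buds. Chance and scoring bias are also negligible, with twelve of twelve plants rescued against none of twelve in blind counts. Vapor carryover is addressed by separate housing and the sterile vehicle group.

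Delivery is where the comparison weakens. Methyl jasmonate is uncharged, volatile and membrane-permeant, so it can reach enclosed stamens, and cells convert it into the active hormone, jasmonoyl-isoleucine. Jasmonoyl-glutamine is nonvolatile, has a polar side chain and carries a largely ionized carboxyl group. Similar spray concentrations could therefore give very different doses inside stamen cells.

Mass spectrometry only partly closes that gap. Metabolites suggest that the conjugate entered living cells somewhere, but a flower extract pools sepals, petals and other organs with the stamens. Uptake into outer tissues alone could give the same result, and the metabolites might reflect inactivation before arrival. Nothing here shows that even an active amino acid conjugate would restore fertility when applied this way, so a false negative is a realistic risk, though its likelihood is hard to judge.

The secure conclusion is that sprayed jasmonoyl-glutamine does not restore fertility under this regimen, while its ability to act as a hormone remains unresolved. A group sprayed with active jasmonoyl-isoleucine at the same concentration should be added. If that rescues fertility, the glutamine result becomes reasonable evidence of little or no activity in stamen maturation. If it also fails, the spray assay cannot judge the activity of these conjugates.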